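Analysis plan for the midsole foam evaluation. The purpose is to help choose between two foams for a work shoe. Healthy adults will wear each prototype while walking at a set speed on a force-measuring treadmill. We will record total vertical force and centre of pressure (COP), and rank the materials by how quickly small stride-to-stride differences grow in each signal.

Each mean log divergence curve, y, will be followed until level. We will fit its slope between first reaching 10% and 90% of the way from y(0) to its maximum. A shared one-stride window would sample unlike phases, because the steep portion lasts approximately 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral COP and longer for anteroposterior COP. Waveform period does not predict these durations. Since evidence for them is limited, we will inspect every fit, rejecting this rule wherever slow creep dominates the height.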